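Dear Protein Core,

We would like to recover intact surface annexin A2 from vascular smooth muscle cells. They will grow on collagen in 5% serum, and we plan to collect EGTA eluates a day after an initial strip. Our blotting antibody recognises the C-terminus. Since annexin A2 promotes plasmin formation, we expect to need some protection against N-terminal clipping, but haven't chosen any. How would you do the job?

Dear colleagues,

The usual fear is that clipped protein will escape detection, but your antibody binds the end that remains.

Our concern is that you have one suspect in mind, while the protein spends a day in a mixture of enzymes. Where two agents can each produce an outcome, stopping one achieves deceptively little. The adhesion protein vinculin, for instance, is held shut by two internal contacts. Weaken just one and it still fails to form droplets with its partner talin, although that contact really does help to close it.

For you, the two agents would be plasmin and another protease. A plasmin inhibitor could leave plenty of fragment, costing you intact protein and suggesting that plasmin was irrelevant.

In serum-fed endothelial cultures, a chymotrypsin-like activity, probably from the serum, and plasmin both yield fragments near 33 kDa. Preserving the 36 kDa form takes inhibitors of both. That rests on qualitative blots of one line, so for smooth muscle it is a suspicion to test.

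Strip four sets of wells. Give them no inhibitor, 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, or both, for 24 hours. Resolve 30–36 kDa well, beside lysate of stripped cells. If both enzymes contribute, only the pair should nearly eliminate the fragments, and you should use it for your collections.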